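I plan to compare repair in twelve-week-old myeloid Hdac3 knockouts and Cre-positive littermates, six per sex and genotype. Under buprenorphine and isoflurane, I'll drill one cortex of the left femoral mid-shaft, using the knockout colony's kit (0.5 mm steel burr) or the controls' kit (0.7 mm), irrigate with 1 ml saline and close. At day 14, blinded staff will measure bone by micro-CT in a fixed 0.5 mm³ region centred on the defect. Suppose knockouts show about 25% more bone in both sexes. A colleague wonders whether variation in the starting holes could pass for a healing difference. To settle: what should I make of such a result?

Bone measured in a fixed region at day 14 is the sum of new bone and any original cortex left inside that region, so it depends on the starting hole. Random variation between holes would only add scatter. Here, though, burr size follows genotype exactly: every knockout gets a 0.5 mm hole and every control a 0.7 mm hole.

Is that difference large enough to matter? The hole areas are about 0.20 and 0.38 mm², so controls lose nearly twice as much cortex. With a cortical thickness of roughly 0.2 mm, that is about 0.04 against 0.08 mm³ removed. A 0.5 mm³ region is much larger than either cortical gap, and if it spans both, knockouts start with about 0.04 mm³ more bone in it. If controls measure roughly 0.15–0.25 mm³ at day 14, a 25% advantage is about 0.04–0.06 mm³. Retained cortex alone could therefore supply much or all of the effect. Smaller holes also tend to bridge sooner, which pushes the same way.

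Blinding cannot remove this bias, and agreement between sexes is expected because both share it. Counting only new bone or normalising to defect volume would help with the geometry, but would not correct for different injuries healing at different rates. Statistical adjustment cannot separate burr from genotype either, since no genotype receives both sizes.

I'll use one burr size and the same kit for all mice, interleave the genotypes with the surgeon blinded, and confirm hole diameter by an early scan. The measurement region will match the drilled defect and exclude original cortex.

As currently planned, 25% more bone could not be attributed to Hdac3 loss, because the smaller holes could produce it with no genotype effect at all. The comparison needs matched holes before it can say anything about repair.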